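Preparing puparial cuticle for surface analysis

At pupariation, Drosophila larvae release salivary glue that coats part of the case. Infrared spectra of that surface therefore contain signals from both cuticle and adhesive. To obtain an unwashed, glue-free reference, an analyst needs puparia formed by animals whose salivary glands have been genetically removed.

Produce these animals by crossing UAS-hid to GawB-derived hsp70-Gal4, omitting heat shock. The driver's constitutive gland activity destroys the organ while permitting pupariation on fresh, moist yeast paste. Culture at 25°C, always remaining below 30°C to avoid body-wide induction.

The conventional gland drivers AB1, C147, T155 and 34B supply no material, because with hid the larvae all die, presumably from expression in essential tissues. Support for the method is qualitative, so establish the yield in a small batch and confirm gland absence with a GFP reporter before collecting spectra.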